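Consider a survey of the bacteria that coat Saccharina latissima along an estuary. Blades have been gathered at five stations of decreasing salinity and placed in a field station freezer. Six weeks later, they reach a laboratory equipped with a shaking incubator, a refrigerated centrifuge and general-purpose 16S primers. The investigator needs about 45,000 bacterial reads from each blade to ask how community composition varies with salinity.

Chloroplasts descend from bacteria and retain a 16S gene, so injured algal cells supply competing template. Even a swab causes such injury. Chemical loosening of the biofilm can release less host material, including from frozen blades.

Similar pieces totalling 1.5–5 g, excluding holdfast and growth zone, are covered with sterile phosphate-buffered saline containing 1% of the detergent–enzyme cleaner BFR Peroxyvir. They are agitated at 25 °C and 180 rpm for two hours. A 15-minute spin at 300 × g removes tissue fragments. Bacteria are then harvested from the supernatant by a 10-minute spin at 10,000 × g and 4 °C.

Extraction should favour inhibitor removal over yield, because kelp is rich in alginate. The bead-free QIAamp Fast DNA Stool kit is a sensible first choice, whereas bead-beating soil kits often raise the chloroplast fraction, f.

Required depth equals the bacterial target divided by (1 − f), or 50,000 reads here if f is 0.1. Since validation across regions and seasons is lacking, f and reproducibility should first be measured on triplicate pieces, with reagent blanks sequenced alongside.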